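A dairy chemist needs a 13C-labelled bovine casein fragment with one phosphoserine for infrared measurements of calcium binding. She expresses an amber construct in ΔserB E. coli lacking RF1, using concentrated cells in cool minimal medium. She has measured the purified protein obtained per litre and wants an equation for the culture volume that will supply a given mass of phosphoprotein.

Dividing mass by yield could underestimate the volume tenfold. Suppose phosphoserine enters at rate p and ordinary residues at rate n. Without RF1, both give complete chains, so yield Y counts both, while the phosphorylated fraction, ignoring hydrolysis, is f = p/(p + n). For mass M and later recovery r, volume is therefore M/(Yfr).

Dense, cool cultures can push f to 0.1. Raise it towards 0.8–0.9 by inoculating complete labelled medium 1:100, inducing at an OD600 of 0.6–0.8 and expressing at 37°C. Sites may vary, so measure f as the shifted share of Phos-tag band intensity.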